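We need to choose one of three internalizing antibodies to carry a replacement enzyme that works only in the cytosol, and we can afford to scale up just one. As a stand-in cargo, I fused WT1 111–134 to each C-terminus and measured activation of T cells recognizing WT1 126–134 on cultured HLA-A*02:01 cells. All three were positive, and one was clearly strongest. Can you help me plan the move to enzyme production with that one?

Hold the scale-up, because your winner may simply load surface HLA best. Fusions ending at the epitope's last residue can do that without entering cells. Remake all three with WT1 extended to about 147–150. This native tail of 13–16 residues stops external loading and makes presentation require proteasomal cleavage, whereas fewer than seven may not be processed. That range comes from one other epitope, so compare a few lengths, requiring activation after 18 hours of exposure at 37 °C and none after 3 hours at 4 °C. Confirm dependence on the peptide transporter TAP, then rank the antibodies again.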